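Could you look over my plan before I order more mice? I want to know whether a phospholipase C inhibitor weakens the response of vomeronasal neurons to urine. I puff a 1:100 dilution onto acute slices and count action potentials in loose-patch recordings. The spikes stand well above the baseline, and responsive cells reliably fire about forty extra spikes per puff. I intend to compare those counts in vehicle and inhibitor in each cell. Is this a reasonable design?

Keep the urine and run the comparison you describe. Dilute urine causes trouble when you measure fractional block of whole-cell current, because it evokes only a few picoamperes at −70 mV. That job calls for screening apical cells with 10 nM estradiol disulfate (E1050), which can give around 500 pA. You are counting clearly resolved spikes, and a few picoamperes are enough to make these neurons fire. Subtract spontaneous firing, normalize each cell to its vehicle response, include vehicle-only time controls, and report the result as inhibition of urine-evoked firing.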